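When broad degenerate gyrB primers are used to profile a community containing Firmicutes, many of the reads come from the paralogue parE, which closely resembles gyrB in that phylum. For several common taxa, parE is the main product. With primers F64/R353 on meat and fish bacteria, it supplies roughly 60–95% of reads from Carnobacteriaceae, Leuconostocaceae and Brochothrix, but only about 30% from Lactobacillus sakei. Discarding parE as off-target therefore cuts counts unevenly: about 3- to 20-fold for Carnobacteriaceae, but only about 1.4-fold for L. sakei. The profile shifts towards taxa that yield little or no parE. A warning sign is a large block of reads that a gyrB-only database cannot assign.

1. Assign reads against a database containing both gyrB and parE, labelled by gene and species. This identifies reads that a gyrB-only database leaves unassigned.

2. Calculate each species' parE share as parE / (gyrB + parE). The share differs widely between species but is fairly stable for each species across samples. If it is negligible throughout, gyrB counts alone are enough.

3. Otherwise, pool the two genes. Estimate each species' abundance as its gyrB plus parE reads, divided by all reads of both genes in the sample, without halving counts for species that yield both. This is a workable method, and across Firmicutes as a whole it follows broad trends in qPCR about as well as 16S does. It is not known to be more accurate than counting gyrB alone.

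4. Compare pooled and gyrB-only profiles with a mock community of known composition or with species-specific qPCR, scaling proportions by total bacterial load for qPCR. Inspect each species, because some parE-rich taxa still come out low after pooling: in some samples, Leuconostoc is severalfold lower than with 16S and Brochothrix well over tenfold lower, while Lactococcus comes out higher. Treat the abundance of any taxon that remains severalfold off your controls as unreliable.

In these communities, Proteobacteria, Bacteroidetes, Actinobacteria and Fusobacteria yield only gyrB, so there is nothing to pool for them. The parE shares and the adequacy of pooling may differ with other primers, PCR conditions or Firmicutes communities, so repeat steps 2 and 4 when any of these changes. If your samples contain Firmicutes, assign against both genes before discarding any reads, and keep the pooled counts unless they fit your controls worse.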